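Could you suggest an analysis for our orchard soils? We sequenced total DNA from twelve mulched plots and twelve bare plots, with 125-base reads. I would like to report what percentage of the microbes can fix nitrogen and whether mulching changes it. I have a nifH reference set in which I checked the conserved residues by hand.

Count nifD and nifK alongside nifH, and require agreement before reporting a percentage. Your residue check validates the references, but short fragments of other proteins can still match them. Where fixers are scarce, this could inflate the estimate severalfold and hide or reverse a mulch effect.

First confirm co-occurrence and copy numbers in reference genomes. Search each gene separately, and divide its hits by its length and mean copies per carrier. Divide that by the average hits per unit length of several universal single-copy genes.

Within each plot, the three estimates should match, allowing for counting error and scatter among the single-copy genes. Compare their best-hit taxonomy too, and recalculate using lineages found for all three.

Any of the genes could be the outlier, and a low count might reflect sparse references. Search excess reads against a general protein database, and see whether stricter identity cutoffs close the gap.

Claim a mulch effect only if all three show it. If they still disagree, report them all, provisionally favoring the lower, taxonomically plausible estimates of genetic potential.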